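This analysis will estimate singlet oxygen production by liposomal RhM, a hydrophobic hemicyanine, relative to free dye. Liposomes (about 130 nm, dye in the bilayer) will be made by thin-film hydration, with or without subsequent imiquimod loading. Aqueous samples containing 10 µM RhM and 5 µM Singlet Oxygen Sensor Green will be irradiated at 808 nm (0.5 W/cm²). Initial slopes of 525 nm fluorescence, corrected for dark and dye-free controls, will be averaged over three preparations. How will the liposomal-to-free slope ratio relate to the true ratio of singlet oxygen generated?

The probe reports singlet oxygen in the water, so the comparison depends on whether singlet oxygen made inside a bilayer gets out. The membrane is only about 4 nm thick, and escape takes roughly nanoseconds to tens of nanoseconds, against a lifetime of several microseconds. Quenching by lipid, dye or imiquimod would have to be very fast to compete, so losses before escape should be small. Once in water, singlet oxygen travels roughly 100 to 200 nm and crosses membranes freely. Since dilute liposomes occupy a tiny fraction of the volume, it spends nearly all its life in the same probe solution, whichever formulation made it.

Equal probe concentrations should therefore capture similar fractions, while the controls remove background and initial slopes limit the effects of bleaching. Any change in dye aggregation or 808 nm absorption on encapsulation is a real change in production.

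The slope ratio will be read as a good approximation of the true ratio of singlet oxygen generated at this dye concentration and irradiance, with or without imiquimod.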